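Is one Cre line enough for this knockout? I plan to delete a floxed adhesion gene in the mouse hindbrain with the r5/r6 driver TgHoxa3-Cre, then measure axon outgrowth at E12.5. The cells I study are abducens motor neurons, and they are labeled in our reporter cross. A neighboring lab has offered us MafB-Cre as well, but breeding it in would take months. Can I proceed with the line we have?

Mouse abducens motor neurons are established r5 derivatives, which puts them within your driver's domain. TgHoxa3-Cre causes trouble when cells might come from caudal r6, because it recombines only r5 and rostral r6. In that situation, you would need MafB-Cre, with its coverage of all r6 verified, before trusting a negative result. Your neurons arise outside that gap, and your reporter already shows recombination in them. Go ahead with TgHoxa3-Cre, confirm loss of the gene product as usual, and compare outgrowth with littermate controls.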